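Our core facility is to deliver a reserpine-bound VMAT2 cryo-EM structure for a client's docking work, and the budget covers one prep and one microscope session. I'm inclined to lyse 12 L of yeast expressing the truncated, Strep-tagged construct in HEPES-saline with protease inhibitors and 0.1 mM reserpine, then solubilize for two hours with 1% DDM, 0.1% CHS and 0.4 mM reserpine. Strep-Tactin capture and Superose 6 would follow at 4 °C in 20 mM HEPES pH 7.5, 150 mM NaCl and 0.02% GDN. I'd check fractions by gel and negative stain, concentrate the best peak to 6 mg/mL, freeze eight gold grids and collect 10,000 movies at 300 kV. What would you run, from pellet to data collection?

The weak point I see is that reserpine disappears after solubilization. It starts in large excess over transporter, but every wash and the sizing column then supply fresh micelles that compete for a very hydrophobic ligand. Reserpine can dissociate extremely slowly, so it may survive, and labs report mixed results on whether it stays bound through drug-free purification. However, tight binding is promoted by a proton gradient that your lysate will largely lack, and I wouldn't stake your only prep on it. Partial occupancy could give mixed conformations and a pocket too ambiguous for docking. Adding more at lysis would probably just produce precipitate.

Alignment signal is also scarce. Truncated VMAT2 offers roughly 50 kDa, nearly all buried in the micelle. That is feasible but marginal, and extra movies won't rescue particles in thick ice. A fiducial could help, but an untested fusion risks altering the fold, with no second prep to recover. Neither a gel nor negative stain will tell you whether the helices can be aligned.

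I'm less concerned about extraction, since two cold hours in DDM/CHS with ligand is reasonable, and 0.02% GDN is comfortably above its critical micelle concentration. Eight grids need only about 0.2 mg, which 12 L should provide.

I would lyse, solubilize, capture and size as planned, but keep 10 µM reserpine, freshly diluted from DMSO and shielded from light, in the detergent-containing wash, elution and Superose buffers. Check the fractions, concentrate to 6 mg/mL and promptly freeze the eight grids. Then give the first hours of the session to short test collections with live 2D classification, and commit the remaining movies to the thinnest well-populated ice that shows transmembrane helices, where you have the best chance of resolving the client's ligand.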